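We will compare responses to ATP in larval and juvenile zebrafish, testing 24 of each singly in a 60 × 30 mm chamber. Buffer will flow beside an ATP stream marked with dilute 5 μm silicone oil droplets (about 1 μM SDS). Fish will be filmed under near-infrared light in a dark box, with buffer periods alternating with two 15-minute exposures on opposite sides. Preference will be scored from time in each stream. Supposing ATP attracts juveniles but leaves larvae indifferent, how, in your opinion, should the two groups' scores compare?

The ATP stream differs from plain buffer in also carrying oil and surfactant, so I first ask whether a fish could respond to those. Silicone oil is practically insoluble and chemically unreactive. Droplets of 5 μm are far smaller than normal prey such as paramecia, and under near-infrared in a dark box the fish have essentially no visual cue from them. Dilute droplets also barely change viscosity or density, leaving little for the lateral line to detect. SDS can irritate fish and damage olfactory tissue, but 1 μM is roughly 0.3 mg/L, thousands of times below micelle formation and well below the concentrations used to strip sensory epithelium. To change the comparison, the marker would have to rival ATP as a cue, which seems unlikely over 15 minutes. A marker-only run would document that.

Next I wonder whether the materials remove the ATP. It is highly charged, so it won't partition into oil, and the anionic SDS coating should repel it. Spontaneous hydrolysis in near-neutral buffer is negligible over a session, and flow replaces whatever is lost to the walls or to enzymes on the fish. The stimulus should arrive intact.

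The chamber and flow could also influence position, because fish follow walls and orient into currents, and larvae do so differently from juveniles. Those features stay put when ATP changes sides, however, so a fixed side preference cancels across the two exposures, and the buffer periods show its size. Less mobile larvae may give more scattered scores without shifting the group mean.

I expect juveniles to score higher than larvae. They should spend clearly more than half their time in the ATP stream and follow it when it switches sides, while larvae should average about half, corresponding to a preference index near zero and resembling their buffer periods.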